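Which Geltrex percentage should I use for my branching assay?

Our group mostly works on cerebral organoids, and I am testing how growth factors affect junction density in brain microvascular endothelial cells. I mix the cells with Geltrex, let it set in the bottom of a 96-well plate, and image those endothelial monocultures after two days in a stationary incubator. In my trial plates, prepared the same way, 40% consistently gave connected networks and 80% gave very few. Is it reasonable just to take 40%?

Yes, use 40%. A plate test becomes misleading when it is used to choose gel for floating, shaken organoid droplets. There the gel is a temporary carrier that releases cells onto tissue, and it has to withstand handling, so 80% is the sensible start despite its poor showing alone.

Your experiment is an endothelial monoculture that stays still, supported by the well. The networks you will measure form in the gel itself, and your trial plates reproduce those conditions. Their ranking applies directly.

Keep the gel lot, gel volume, cell density and imaging time constant. Mix on ice, avoid bubbles, and spread treatments across the plate with vehicle controls on every plate. Apply one set of segmentation settings to all images, and report junction density together with coverage and free ends. Repeat with independent cell preparations, treating wells within a preparation as technical replicates. Include a known stimulus to check that branching can still rise above baseline, and repeat the dilution test when you change lots.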